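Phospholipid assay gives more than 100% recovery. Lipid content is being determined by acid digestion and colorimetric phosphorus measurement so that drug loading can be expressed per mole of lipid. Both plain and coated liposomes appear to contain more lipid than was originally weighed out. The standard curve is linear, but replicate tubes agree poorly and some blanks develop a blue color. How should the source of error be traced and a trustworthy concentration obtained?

Blue blanks and scattered replicates point to phosphate contamination, most often detergent residue on the tubes. Use new borosilicate tubes, or soak dedicated ones overnight in about 1 M hydrochloric acid and rinse thoroughly with ultrapure water.

To trace it, digest several reagent blanks in both old and cleaned tubes, alongside buffer alone and polymer alone. Sporadic blue implicates the tubes. Uniform blue implicates the water or reagents, or insufficient acid, which lets molybdate be reduced without phosphate. Prepare fresh ascorbic acid and keep acid losses during digestion equal.

Color from buffer or polymer alone reveals an additional phosphorus source. PBS is the usual one, and would inflate both plain and coated samples. Prepare the liposomes in HEPES or saline, or use a Bligh and Dyer extraction, checking recovery because coatings can trap lipid at the interface. Evaporate all solvent before digestion, especially with perchloric acid.

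Then repeat in triplicate, digesting the standards too and including a known phospholipid. Aim for colorless blanks, replicates within about 5%, and 95 to 105% control recovery. If results remain high, assay the lipid stock, since chloroform evaporation concentrates it. An enzymatic choline assay is a good fallback for PC in phosphate buffer. Remeasure earlier samples, as their loading per mole will have been underestimated.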